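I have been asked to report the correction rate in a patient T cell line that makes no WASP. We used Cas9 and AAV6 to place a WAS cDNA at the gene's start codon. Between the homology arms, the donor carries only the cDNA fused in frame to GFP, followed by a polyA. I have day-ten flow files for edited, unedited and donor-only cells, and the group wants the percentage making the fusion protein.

Most people would gate on GFP and subtract background, so I will consider that first. It misleads when GFP has its own promoter, because cells can then glow while the upstream cDNA stays silent, even with a polyA between them. Our donor has no such promoter. GFP is part of the WASP polypeptide itself, so fluorescence reports the protein I was asked to count. I see no reason to redesign anything. I will gate live single cells, set the threshold with unedited cells, subtract the donor-only background and report that percentage.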